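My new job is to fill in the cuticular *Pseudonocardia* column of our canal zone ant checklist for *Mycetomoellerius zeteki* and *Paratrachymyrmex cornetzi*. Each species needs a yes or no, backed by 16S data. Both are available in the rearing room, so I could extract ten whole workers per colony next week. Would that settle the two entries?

The checklist describes wild ants, and the rearing room can't vouch for them. Captive *M. zeteki* can have Actinobacteria on their propleural plates that field workers don't show there. That happens repeatedly with *Amycolatopsis*, while the case for *Pseudonocardia* rests on just a handful of individuals. They probably acquire them indoors, though rare or gut bacteria might instead be spreading.

Simply switching to whole wild ants won't do either. Wild *M. zeteki* can hold *Pseudonocardia* in the gut, whereas *P. cornetzi* has plenty on its plates. The gut and plate forms cluster together at 97% similarity, so I could write two identical entries for quite different associations.

I therefore need field collections containing both foragers and newly emerged workers. I'll put plates and guts into different tubes, add blanks and sequence directly, since cultures wouldn't reflect natural abundance. An empty result goes down as "not detected on plates", because sparse cells or growth elsewhere could escape me. I'll book the collecting trip and fill the column from wild plates.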